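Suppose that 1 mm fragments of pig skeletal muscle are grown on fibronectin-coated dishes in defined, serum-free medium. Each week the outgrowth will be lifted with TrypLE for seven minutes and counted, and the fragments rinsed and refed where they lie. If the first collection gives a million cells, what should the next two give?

Notice that a digestion is applied to something that must work again afterwards. Such treatments reach beyond their targets, and whatever is exposed goes early. Detergent used to let antibodies into Toxoplasma cysts, for example, can wash a protein off the rim of older cysts, so that it seems to have moved inward.

Here the exposed material is the coating, and there is no serum to replace it. Later counts may fall well below a million, making productive muscle look spent.

In serum-free heart explant culture, one brief TrypLE harvest can leave the dish poorly adhesive, probably by removing fibronectin, although cells keep emerging. For muscle this is a suspicion, so divide the dishes. Simply refeed half. In the others, rinse out the enzyme after every collection and apply 10 µg/mL fibronectin in saline for 30 minutes at 37°C before feeding. If coating is limiting, these should show better spreading and a higher ratio of second to first harvest, and you should then recoat routinely.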